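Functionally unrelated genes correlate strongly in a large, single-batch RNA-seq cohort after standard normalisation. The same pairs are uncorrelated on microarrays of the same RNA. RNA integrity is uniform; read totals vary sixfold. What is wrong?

The likeliest cause is residual dependence on library size. Scaling applies one factor per sample, but many genes' counts, even high ones, are not proportional to library size. Genes left with similar trends then correlate, while opposing trends can hide real correlations.

Plot the offending genes against log library size, even if the PCA looks clean, and calculate every normalised gene's Spearman correlation with it. Without dependence, about 95% should fall within ±2/√n for n samples.

- If well expressed genes track library size and controlling for it weakens the pairs' correlations, correct each gene separately, as rescaling is unlikely to help. Regress out log library size, or use RUV-III with negative control genes and pseudo-replicates (averages of the largest and of the smallest libraries within each biological group). Either can erase biology confounded with library size.

- If the correlations mainly involve low counts and vanish after downsampling to equal depth, zeros in shallow libraries are responsible. Filter more strictly, for example to at least 10 reads in 80% of samples, and use a variance stabilising transformation.

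- If they track the share of reads taken by a few abundant transcripts, the shared denominator is responsible. Replace CPM, FPKM or TPM with TMM or median-of-ratios scaling, then recheck.

- If the genes share GC content or length, suspect library-specific bias, which occurs even within one batch. Correct it with cqn or EDASeq.

- If only particular pairs with similar sequences remain, check for cross-mapping and recount using uniquely mapped reads.

Failing those, regress out a few leading principal components. After any correction, check that known relationships, such as those among proteasome subunits, survive. Use agreement with the arrays to judge the correction, bearing in mind that genes at array background will look uncorrelated regardless.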